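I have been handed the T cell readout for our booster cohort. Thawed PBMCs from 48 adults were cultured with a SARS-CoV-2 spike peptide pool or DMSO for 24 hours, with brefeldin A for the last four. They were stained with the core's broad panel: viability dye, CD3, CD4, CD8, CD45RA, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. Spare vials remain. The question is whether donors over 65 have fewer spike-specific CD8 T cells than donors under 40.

The IFN-γ+ events in these files arise in two waves. Peptide-specific T cells respond first, and their IFN-γ then helps activate MAIT, γδ and NK cells. By 24 hours, these bystanders can be most of the producers.

Subtracting DMSO won't help me, because that well has no first wave to trigger the second. Requiring CD69 won't either, since bystanders raise it too.

Most MAIT cells carry CD8. If they form a fraction f of that gate, I would measure (1 − f) × conventional response + f × MAIT response. Supposing f is 5% and a tenth respond, a true 0.2% becomes about 0.7%. MAIT abundance changes with age, so I could manufacture the very difference I am looking for.

I need to remove these lineages before drawing the CD8 gate:

1. I will select live, single CD3+ lymphocytes, dropping NK cells.
2. I will remove TCRγδ+ cells.
3. I will remove Vα7.2+CD161-high MAIT cells, using both markers because some conventional cells express each.
4. From the remainder, I will gate CD4 and CD8, then IFN-γ.
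5. I will divide by the conventional parent count and subtract the identically gated DMSO value.

To check this, I will backgate IFN-γ+ events by lineage and compare each donor with and without exclusions. MAIT frequency should be similar in peptide and DMSO wells. A drop could mean that cells have lowered their markers and slipped through.

With spare vials, I will compare eight and 24 hours in several donors. If I am still unsure, I will add blocking anti-CD119 at 10 μg/ml before the peptides, alongside an isotype control. Bystander IFN-γ should fall while conventional responses persist. Next time I will ask for eight-hour cultures.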